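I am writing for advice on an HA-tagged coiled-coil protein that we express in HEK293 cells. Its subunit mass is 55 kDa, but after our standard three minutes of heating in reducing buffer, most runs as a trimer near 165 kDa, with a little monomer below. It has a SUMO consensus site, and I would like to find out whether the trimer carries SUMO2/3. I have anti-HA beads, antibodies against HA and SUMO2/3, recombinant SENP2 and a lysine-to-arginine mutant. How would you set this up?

The usual approach is to probe the 165 kDa band for SUMO, but that can give a false negative. An oligomer that survives SDS can keep SUMO inaccessible on the blot even when HA is easily detected. Your key step is to convert the trimer to monomers before probing.

1. Lyse and immunoprecipitate with NEM present to protect the conjugates. Split the washed beads into five equal portions.
2. Prepare one by your three-minute procedure as the reference.
3. Suspend the others in reducing 2× SDS loading buffer containing 125 mM Tris-HCl at pH 6.8, 4% SDS, 20% glycerol, 200 mM DTT and bromophenol blue.
4. Hold them at 95°C for 5, 15, 30 or 60 minutes. These times are unvalidated starting points. If you see fragments or aggregates, incubate for longer at a lower temperature.
5. Blot for HA and pick the mildest condition that dissociates almost all the trimer. Take the most care here. The 55 kDa band must strengthen, because a vanishing trimer alone could mean lost protein.
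6. Run that sample beside the reference and a SUMO-positive control, and probe for HA and SUMO2/3. A subunit with one SUMO should lie near 70–75 kDa.
7. Look for a SUMO band that emerges on dissociation and coincides with an HA band. Your existing monomer pool could contribute, so check the reference lane. If modified monomer is plentiful there, isolate the trimer first and then dissociate it.
8. Confirm specificity with SENP2, under conditions free of NEM and SDS, or with your mutant. Check that the mutant still trimerizes before interpreting it.

A negative means little unless the trimer came apart and the positive control was detected. Evidence for masking is sparse, so let your paired lanes show whether it applies to this protein. They will not tell you what fraction of subunits is modified.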